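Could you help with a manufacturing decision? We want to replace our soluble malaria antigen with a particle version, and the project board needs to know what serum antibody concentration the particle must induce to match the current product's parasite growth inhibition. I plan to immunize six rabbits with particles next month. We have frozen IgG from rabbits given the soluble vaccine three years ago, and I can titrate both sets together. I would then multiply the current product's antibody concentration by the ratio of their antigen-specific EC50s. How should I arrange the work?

Add a fresh soluble-vaccine group, because any error in that ratio passes straight into your target. Potency per microgram of specific IgG can differ two- to threefold between identically vaccinated rabbit cohorts, and sharing plates cannot remove that. The evidence is thin, but such a shift could double or halve your target.

Randomize one batch of rabbits among particles, the original soluble regimen and negative controls, with one facility, one period and equal intervals from final dose to bleed. Choose n per group so that t × s × √(2/n) is well below the log of the fold error the board can tolerate. Here s is the between-animal standard deviation of log EC50, and t is Student's critical value.

Quantify specific IgG together against one tag-free antigen, balance groups across plates, and fit one EC50 per rabbit. Calculate your target from the concurrent geometric mean ratio, particle over soluble, and carry its confidence interval through.

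Run the frozen samples separately as a bridge. If they reproduce their original values but differ from the fresh soluble group, suspect a cohort or vaccine-lot effect.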